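Organisms arrive at an experiment already shaped by the preceding days, and careful control of the measurement cannot undo that.

Consider the safety testing of probiotic E. coli, which ought to die in blood serum. A strain can oblige after growing in rich broth, yet multiply in the same serum after growing on glucose and salts. No one knows why.

Or consider killifish tested for heat tolerance. Those previously kept and tested in warm water remain more tolerant even after weeks in the cold, possibly because they adjust slowly or were hardened by the earlier trial. The two cases need share no mechanism, but in each the preparation shows up in the result.

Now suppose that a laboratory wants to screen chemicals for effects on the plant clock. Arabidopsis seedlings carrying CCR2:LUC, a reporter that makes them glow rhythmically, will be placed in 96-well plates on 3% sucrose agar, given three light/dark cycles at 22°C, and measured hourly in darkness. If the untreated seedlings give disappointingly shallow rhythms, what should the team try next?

The counterpart of the broth and the warm tank is the three-day stay in the wells. It looks like harmless recovery time, and the temptation is to extend it. In these seedlings, however, extra cycles make rhythms fade faster and peak about an hour later per cycle. After three, expect roughly a quarter to defeat the curve-fitting software. The cause is unknown. A chemical that merely prevents this decline could be hailed as strengthening the clock.

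The team should shorten the stay: synchronize seedlings on their growth plates, transfer them at about six days old, and record from that dusk. If dosing requires time in the wells, they should compare age-matched solvent controls given zero to three cycles, then use the shortest workable stay for every group. They should also report failed fits, and count each as 1 when averaging relative amplitude error, a score on which higher means weaker.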